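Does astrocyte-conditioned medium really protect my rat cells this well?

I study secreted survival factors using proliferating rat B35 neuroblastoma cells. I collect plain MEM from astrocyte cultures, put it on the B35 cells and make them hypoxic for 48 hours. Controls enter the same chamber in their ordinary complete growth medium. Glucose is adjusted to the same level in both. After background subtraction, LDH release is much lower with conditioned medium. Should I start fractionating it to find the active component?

Hold off, because your groups also differ in serum. Its absence alone can remove most hypoxic injury in neuroblastoma cells that still have glucose. The likely explanation is that serum keeps cells spending ATP on new protein, whereas idle cells can live within what glycolysis provides. You might fractionate for months in search of a factor that does not exist.

That is only a possibility for B35. The effect comes from a single human line, and the wider picture is inconsistent: some non-neuronal tumour lines suffer more hypoxic death on reduced serum. Here is how to find out.

1. Keep your stock cells growing in full serum until exposure.
2. Using unconditioned medium, compare no serum with 10% fetal calf serum, under both hypoxia and normoxia. Sample at 24, 48 and 72 hours, and pick a point with definite but partial damage.
3. For the real test, bring both conditioned and mock-conditioned medium to 10% serum, with matched glucose and supplements. This is the essential correction, and a token 1% may not be enough.
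4. Deoxygenate both under 95% N₂/5% CO₂ for roughly 15 hours, then add them as the cells enter the chamber. Run normoxic counterparts too.
5. Give some control wells 5 µg/mL cycloheximide. Blocking translation should protect despite the serum.
6. Read a cell-free blank of each medium, since both serum and astrocytes can contribute LDH. Lyse extra wells from every group with Triton to obtain its maximum.
7. Report 100 × (sample − blank)/(maximum − blank).
8. Confirm energy depletion by measuring ATP relative to protein near 12 hours. A negative caspase-3 result would not rule out injury.

If the benefit disappears once serum is matched, the mismatch probably explained it. If it persists, measure protein synthesis before fractionating, since the active component could work by reducing the cells' energy use.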